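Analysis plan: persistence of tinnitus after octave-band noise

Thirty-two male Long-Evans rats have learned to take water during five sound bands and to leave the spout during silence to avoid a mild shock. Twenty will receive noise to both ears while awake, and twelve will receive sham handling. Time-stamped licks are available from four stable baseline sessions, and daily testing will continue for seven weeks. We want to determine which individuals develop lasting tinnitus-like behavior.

All rats, including shams, will keep their final training shock schedule and current throughout follow-up. Withdrawing shock might seem to protect the tinnitus signal, but it weakens suppression and carries controls past baseline. Limited punishment holds controls steady without abolishing tinnitus-like licking.

Shocks will last one second at the lowest current that breaks spout contact, typically 0.25–0.75 mA. They will follow at most half of silent licks, never within the first two seconds, and will be capped at two per preceding band and ten per session.

The outcome is licks per silent trial, by preceding band, excluding lick-free runs beginning with a sound trial. Each rat's cutoff is its upper baseline limit. Lasting cases must consistently exceed it in at least one band through weeks five to seven.

Validity requires shams within cutoff, unchanged sound licking, and comparable hearing thresholds in positives and negatives. Negatives should respond three hours after salicylate (350 mg/kg intraperitoneally), but not saline, and recover within five days.

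Tinnitus will not be independently verified, and apparent remission could reflect relearning.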